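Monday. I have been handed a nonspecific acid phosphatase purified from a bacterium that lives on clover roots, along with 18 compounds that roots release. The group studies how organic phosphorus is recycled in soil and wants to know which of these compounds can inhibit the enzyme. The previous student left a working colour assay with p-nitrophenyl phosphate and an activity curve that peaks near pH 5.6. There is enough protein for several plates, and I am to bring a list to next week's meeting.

My first impulse is to run everything at the peak. But that curve tells me where turnover is fastest, and says nothing about where inhibition is strongest. A compound could do nothing, or even stimulate, at pH 5.6 and still inhibit at pH 8. I need both before I call anything negative.

I will prepare 50 mM sodium acetate at pH 5.6 and Tris at pH 8, putting 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 in each. I will add a third phosphate-free buffer at the pH of our soil if that differs.

Time courses come first, starting from 15 nM enzyme and 1 mM substrate. The alkaline reaction will probably crawl, so I will lengthen it or add enzyme while keeping it linear.

Then all 18 go into each buffer at 100 µM, and at 1 mM where soluble, as small metabolites may bind weakly. I will stop timed 60 µL portions in 100 µL of 3 M NaOH, which makes the nitrophenol colour comparable, and read at 405 nm. Each compound gets an enzyme-free blank, and each corrected rate gets divided by its own buffer's vehicle rate.

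My list will have a column for each pH and no average. Repeatable inhibition beyond control scatter in any column earns a place. Stimulators get a dose series across pH, plus checks with untagged protein and size exclusion.

For hits, I will vary substrate S and inhibitor I at the pH that worked and compare v = Vmax·S/[Km(1 + I/Ki) + S] against alternative fits. I need Km at every pH, since that alone can shift percentage inhibition, and a second buffer to rule out buffer effects. Follow-up work will favour the inhibitory pH.

The basis for expecting a reversal is slim, and root compounds may show none. My own columns will be the check.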